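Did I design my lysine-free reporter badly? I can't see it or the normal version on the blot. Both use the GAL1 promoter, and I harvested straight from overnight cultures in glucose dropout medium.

Your design is probably fine. Glucose strongly represses GAL1, so neither reporter should have been visible.

Grow them overnight in dropout medium with 2% raffinose, dilute to OD600 0.2, and add 2% galactose at about 0.5. Harvest after four to six hours, keeping an uninduced sample. Without raffinose, wash the cells twice and grow overnight in galactose dropout, since repression lifts slowly.

If both stay blank, check that the strain grows on galactose and run a known positive for the antibody. If only the lysine-free version is missing, then suspect its folding or a lost epitope. FLAG and Myc both contain lysines, whereas HA has none.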